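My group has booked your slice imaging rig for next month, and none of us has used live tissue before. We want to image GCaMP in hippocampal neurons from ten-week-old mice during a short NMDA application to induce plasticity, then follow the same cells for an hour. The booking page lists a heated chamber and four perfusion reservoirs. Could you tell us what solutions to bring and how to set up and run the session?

I'd use 20 µM NMDA for three minutes, a standard chemical LTD treatment, ended with the antagonist AP5. With washout alone, some neurons in adult slices can stay irreversibly depolarized, probably because NMDA lingers. Adult slices respond less reliably, so pilot it and try 30 to 50 µM only if needed and cells recover well.

1. Unless your mice already express GCaMP, inject AAV about three weeks ahead.
2. Bring 2 L of fresh ACSF daily, containing (mM) 124 NaCl, 3 KCl, 1.25 NaH2PO4, 26 NaHCO3, 10 glucose, 2 CaCl2, 1.3 MgSO4 and 1 sodium ascorbate, at about 300 mOsm and pH 7.4 under carbogen. Also bring NMDG cutting solution and frozen 10 mM NMDA and 50 mM D-AP5 stocks.
3. Cut 300 µm slices cold, recover in NMDG solution at 33°C for ten minutes, then rest them in room temperature ACSF for an hour. Bubble everything continuously.
4. Fill and prime the reservoirs with ACSF, NMDA, 100 µM AP5, and ACSF with 30 mM KCl for a final viability check.
5. Perfuse at 3 mL/min and 31°C, anchor the slice and let it settle for 15 minutes.
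6. After NMDA, switch straight to AP5 for five minutes, then ACSF. Match the line delays, since early AP5 can block induction.
7. Image ten minutes of baseline, the application at 2 to 5 Hz, then brief bouts every five minutes at low power. Refocus against a reference stack, as NMDA swells tissue.

Count persistently bright cells before excluding them, since losses can bias results. Include control slices given the AP5 step alone, and others given AP5 from ten minutes before NMDA and throughout it. Calcium alone won't demonstrate LTD, which needs evoked synaptic responses. Book a practice day to rehearse slicing and time solution arrival with dye.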